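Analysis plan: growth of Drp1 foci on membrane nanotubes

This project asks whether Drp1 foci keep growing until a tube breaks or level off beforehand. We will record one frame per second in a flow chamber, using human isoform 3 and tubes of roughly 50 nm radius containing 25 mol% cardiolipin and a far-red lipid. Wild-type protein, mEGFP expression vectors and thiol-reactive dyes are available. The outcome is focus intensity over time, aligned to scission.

Only movies made with an independently validated probe will be analyzed, because unlabeled subunits can keep a mixture cutting while fluorescence misses active foci.

The candidates are both mEGFP fusions, each likely to be somewhat impaired, and a BODIPY-FL iodoacetamide conjugate, which can keep lipid stimulation but may aggregate. Standard Alexa 488 maleimide labeling is excluded because it essentially removes stimulation. Findings are inconsistent across laboratories, so selection will rest on our own tests.

After solubility and aggregation checks, each candidate will be assayed alone at 1 µM with 1 mM GTP at 37 °C. Malachite green will report phosphate release with and without 100 µM lipid (100 nm liposomes, 25:75 cardiolipin:DOPC). A stimulated-to-basal ratio near one disqualifies it, and absolute rates will be compared with wild type. It must also bind tubes unaided, as judged by washing after ten minutes.

Subject to passing, the C-terminal fusion will be imaged at 25 °C with unlabeled Drp1, at 0.5 µM each. We will reduce its proportion if the lipid channel shows less cutting than in radius-matched unlabeled controls.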